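A cell population that loses one doubling a day falls to an eighth of its expected share in three days. That is how pooled stem cell screens mislay their best differentiation factors: responding cells change quickly, then lag behind their neighbours, leaving too few to score at a late harvest.

My other reading was on tracing mouse brain pathways with manganese. Even the brainstem can light up on MRI within hours, then fade overnight, probably because the injection site empties while removal carries on. What I take from both is that waiting can destroy the evidence of a real response.

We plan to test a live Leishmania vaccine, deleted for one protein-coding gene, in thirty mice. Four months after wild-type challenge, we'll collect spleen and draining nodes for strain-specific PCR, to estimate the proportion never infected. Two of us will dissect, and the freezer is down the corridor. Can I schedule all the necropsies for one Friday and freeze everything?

The schedule assumes that DNA at four months records everything since challenge. Parasites might establish themselves and then decline, like the responding stem cells, leaving my PCR as uninformative as the next day's scan. I would overstate complete protection, and plain freezing would kill the cells I need to check.

In macaques given nef-deleted SIV, PCR-negative animals can retain Nef-specific T cells or tissue Nef, probably from controlled infection. For my parasite this is only a suspicion. I need a pilot showing that the deleted protein is recognised after infection, but not after vaccination alone or exposure to an equivalent killed inoculum.

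If it passes, I'll stagger the necropsies, test fresh node T cells against peptides unique to that protein, and fix spleen to stain for it. Mice with only those traces will be reported as probable controlled infections, separate from both overtly infected and fully negative mice.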